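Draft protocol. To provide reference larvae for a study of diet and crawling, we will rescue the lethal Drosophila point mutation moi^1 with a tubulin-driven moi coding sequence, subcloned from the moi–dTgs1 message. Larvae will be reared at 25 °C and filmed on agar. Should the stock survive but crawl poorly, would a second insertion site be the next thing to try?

Comments. The draft assumes that a mutation removes only what it is named for. Where two functions depend on a common part, damaging one often harms the other, and the first gets all the blame. An alanine meant only to block phosphorylation of phospholipase D1, for instance, reportedly abolishes its resting activity too, for unknown reasons.

Your common part is the message. The moi^1 allele roughly halves dTgs1 protein, perhaps through RNA stability or translation, and moving the transgene won't replace it. You would blame insufficient Moi, while sluggish reference larvae masked the harm of a poor diet. Revise as follows.

1. Rescue with a tubulin-driven genomic fragment carrying both coding sequences intact, in their natural arrangement.
2. Run replicated dTgs1 blots on control, mutant and both kinds of rescued larvae, normalizing to a loading control.
3. Before testing diets, compare crawling with background-matched wild type.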